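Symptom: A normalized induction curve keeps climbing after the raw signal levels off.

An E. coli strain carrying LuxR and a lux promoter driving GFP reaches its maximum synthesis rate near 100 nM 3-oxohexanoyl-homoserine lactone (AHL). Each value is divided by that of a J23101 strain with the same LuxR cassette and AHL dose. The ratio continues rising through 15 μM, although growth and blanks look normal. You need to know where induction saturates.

Treating both strains identically is standard practice, but LuxR plus AHL can repress J23101. The falling denominator then looks like extra induction, sometimes severalfold.

Divide the test strain's synthesis rate per OD at every dose by a single value, taken from the reference given solvent alone. Read saturation from that curve.

Use the dosed reference only for diagnosis. Evidence for this repression is limited, so measure J23101 with and without LuxR, each with and without AHL. A drop requiring both, while a PlacIQ control holds steady, points to this cause.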